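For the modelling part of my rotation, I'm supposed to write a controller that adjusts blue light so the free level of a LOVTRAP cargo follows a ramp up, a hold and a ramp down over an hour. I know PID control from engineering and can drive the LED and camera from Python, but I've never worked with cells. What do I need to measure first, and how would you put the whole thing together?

I'd use feedforward plus PI control. Light releases cargo from mitochondria within seconds, but recapture is passive, with a half-time around thirty seconds at best for wild-type LOV2, which limits your downward ramp.

Ask a labmate for cells with red-tagged cargo, since GFP imaging activates LOV2. Keep them at 37 °C with CO2 and autofocus, away from room light. Your measurement is background-subtracted fluorescence in cytoplasm free of mitochondria, ideally masked using a far-red marker because they move.

First record without blue light to measure noise and bleaching. Then give a saturating ten-second pulse and follow recovery for five minutes. Also check several cells for return to baseline after a full-length exposure, since the plain TOM20-LOV2 anchor can aggregate and recapture some cargoes poorly, which no controller can fix. If recovery stalls, try an anchor with moxBFP between coiled-coil linkers separating TOM20 and LOV2, and still expect to reject perhaps half the cells.

Finally, hold six to eight logarithmically spaced duty cycles until each plateaus. Scale the signal from zero (dark) to one (saturated), remembering that some cargo is free even at zero.

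Fit dx/dt = a·u·(1 − x) − k·x, where u is duty cycle, and invert it for feedforward. Sample every five seconds, pulsing between exposures. Start with an integral time near the measured time constant, add anti-windup, and skip the noisy derivative. Simulate first, keeping targets between 0.1 and 0.8.

Control one cell at a time and recalibrate each, because expression varies. Correct for bleaching, or the controller will compensate by releasing extra cargo. Repeating the dark and saturated measurements afterwards shows whether your calibration held.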